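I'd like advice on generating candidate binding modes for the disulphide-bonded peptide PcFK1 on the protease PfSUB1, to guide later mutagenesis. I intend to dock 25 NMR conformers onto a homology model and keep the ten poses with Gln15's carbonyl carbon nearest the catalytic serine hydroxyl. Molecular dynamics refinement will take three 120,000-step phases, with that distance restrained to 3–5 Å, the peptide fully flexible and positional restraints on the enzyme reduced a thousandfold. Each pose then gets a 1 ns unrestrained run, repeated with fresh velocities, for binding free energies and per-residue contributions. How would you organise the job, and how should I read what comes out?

Docking supplies approximate placements, and restrained dynamics lets the two surfaces adjust while holding the proposed cleavage site near the catalytic serine. Your protocol therefore asks how PcFK1 could sit if Gln15 occupies the P1 position, which is a suitable question for choosing mutations.

Could the restraint force a shape that the complex would never adopt? It would have to drag the peptide a long way or hold it against substantial strain. You start with the ten closest poses, allow an ordinary contact distance, and have disulphides bracing the fold. You also remove the restraint before scoring. A nanosecond cannot demonstrate lasting binding, but a badly strained contact should begin to relax in that time. I would keep the protocol as it is.

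Organise it as one docking batch of 25 conformers, ten refinement jobs with three consecutive phases each, and twenty independent unrestrained runs. Keep protonation states, disulphide connectivity and solvent settings identical, and record the parent conformer and velocity seed for each. Discard the initial settling period, then extract the Gln15–serine distance, peptide backbone RMSD, contact occupancies and energies from equivalent windows.

Cluster the resulting poses and favour those that keep their fold and active-site contacts in both repeats. Read the binding energies as a rough ranking, without converting them into affinities, and treat poses as tied when they differ by no more than their repeats do. Per-residue contributions are most useful when the same residues stand out across several good poses.

You should finish with a few candidate modes and a shortlist of contacts. Mutate the recurring strong contributors first, sparing the cysteines, then add substitutions that distinguish competing modes and one outward-facing residue as a control.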